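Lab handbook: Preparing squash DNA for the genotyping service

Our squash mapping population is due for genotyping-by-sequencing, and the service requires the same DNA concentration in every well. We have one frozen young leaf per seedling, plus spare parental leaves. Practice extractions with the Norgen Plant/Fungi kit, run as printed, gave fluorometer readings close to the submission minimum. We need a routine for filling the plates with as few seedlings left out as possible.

An eluate contains only the DNA that was both released from the leaf and bound by the column. With this CTAB-based kit, the printed 65°C lysis can lower recovery, possibly because heat dissolves mucilage that hinders binding. Omitting heat can roughly triple squash yield, so settle this before planning dilutions.

1. Grind up to 100 mg of frozen leaf finely, so that buffer reaches the cells.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds to disperse the powder.
3. Incubate for 10 minutes at about 25°C, inverting two or three times. This is the change that matters most. Avoid cold benches, where CTAB can precipitate.
4. Mix in 100 µL Binding Buffer I and hold on ice for 5 minutes. Spin through the filter column for 2 minutes at 20,000 × g to remove debris, then finish as printed.
5. Dilute each eluate from its own fluorometer reading, because gains vary.

The evidence comes from one laboratory, so try both temperatures on split parental powder first.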